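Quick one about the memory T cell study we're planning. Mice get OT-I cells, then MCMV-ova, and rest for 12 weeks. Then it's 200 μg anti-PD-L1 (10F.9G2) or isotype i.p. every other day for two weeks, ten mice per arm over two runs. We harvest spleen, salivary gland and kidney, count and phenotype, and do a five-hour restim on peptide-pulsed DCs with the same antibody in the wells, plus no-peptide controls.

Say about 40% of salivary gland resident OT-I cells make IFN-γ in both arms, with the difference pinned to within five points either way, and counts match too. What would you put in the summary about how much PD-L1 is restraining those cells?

With a null result, my first thought is whether the antibody actually reached PD-L1 in the gland. For that to fail here, though, delivery would have to be remarkably poor. IgG given i.p. enters the circulation within hours, and 200 μg is roughly 10 mg/kg, repeated about seven times. That should keep plasma levels on the order of 100 μg/ml. Even if the gland's interstitial fluid reached only a few percent of that, you'd have tens of nanomolar antibody, which is ample for a high-affinity blocker. The salivary gland is well perfused, has no equivalent of the blood-brain barrier, and gets two weeks to equilibrate. The antibody is also in the restim wells, so PD-L1 is blocked while the cells see peptide. I wouldn't put this result down to poor access.

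The measurement is informative too. At 40% responders there's plenty of room for an increase, the no-peptide wells establish that the response is antigen-driven, and your interval excludes a gain of more than five points, or about an eighth of the baseline. Matching counts mean you aren't missing an expansion of responders behind an unchanged percentage. If PD-L1 were an important ongoing brake on either the size of this population or its ability to make IFN-γ, this regimen should have revealed it.

For the summary, I'd write: "PD-L1 exerts little or no restraint on the number or IFN-γ recall response of established salivary gland resident memory OT-I cells after MCMV-ova infection. Following two weeks of blockade begun at 12 weeks, and continued during restimulation, cell numbers were similar to isotype controls and about 40% of cells produced IFN-γ in both groups, with any difference limited to five percentage points."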